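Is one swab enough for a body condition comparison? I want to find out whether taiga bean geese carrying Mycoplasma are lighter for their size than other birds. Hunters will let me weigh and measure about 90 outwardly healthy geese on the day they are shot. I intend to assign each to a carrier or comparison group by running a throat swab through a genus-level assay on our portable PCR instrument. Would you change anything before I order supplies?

Change the end of the bird you swab. In hunted taiga bean geese, most birds test positive at the cloaca, and throat swabs miss nearly all of those carriers, probably because goose mycoplasmas mainly inhabit the cloaca and reproductive tract. Your design would give you a nearly empty carrier group and a comparison group full of carriers. Even a real weight difference could disappear.

Take one cloacal swab per goose, extract the DNA, and run a genus-specific 16S rRNA PCR with an extraction blank and positive and no-template controls. A second swab from the throat adds few or no carriers. Call the groups "detected" and "not detected", and expect the second to be the smaller one when you work out your sample size.

I would be less confident of this ranking in a different region or season. When moving into one, test both sites in the first 15–20 birds, and drop the throat only if the cloaca finds carriers and the throat contributes hardly any more. For your order, make cloacal swabs the basis of the grouping.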